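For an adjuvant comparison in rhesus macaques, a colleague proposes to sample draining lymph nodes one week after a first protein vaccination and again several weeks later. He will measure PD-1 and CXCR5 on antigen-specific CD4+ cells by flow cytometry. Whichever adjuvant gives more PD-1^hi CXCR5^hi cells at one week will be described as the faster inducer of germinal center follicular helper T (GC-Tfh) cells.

The one-week sample stands out, because it may precede germinal centers in a primary response. In mouse influenza, cells reach this gate before GCs exist and carry much less Bcl6 than its later occupants. That finding varies by laboratory and is not established in macaques, but his ranking depends on the answer, so he should check both adjuvant groups.

At the early visit and at the expected GC peak, he should count GC B cells and look for GCs in biopsy sections. With gates and settings held constant, he should also measure mean Bcl6 staining intensity in high-gate, intermediate-gate and naive cells. If (high − naive) / (intermediate − naive) is close to 1, the high gate has only intermediate Bcl6. The raw intensities belong in the report too, as the denominator can differ between visits.

A gate that fills only once GCs exist lets him rank the adjuvants as proposed. Early cells with peak-level Bcl6 mean ranking by GC counts and histology. Early cells with intermediate Bcl6 mean ranking by when both stronger Bcl6 and GCs appear.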